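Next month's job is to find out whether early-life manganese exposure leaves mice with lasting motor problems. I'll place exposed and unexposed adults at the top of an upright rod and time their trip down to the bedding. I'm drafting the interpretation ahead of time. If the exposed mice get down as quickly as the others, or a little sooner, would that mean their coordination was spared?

I couldn't conclude that from the clock. In some Huntington's models, mice with rotarod deficits descend faster than healthy ones. That finding varies between labs, and whether it applies to manganese is something I need to check in my own setup.

I'll therefore add rotarod testing for the same animals and video their descents. With exposure codes hidden, I'll score duration, stops, slips, slides and falls, then compare groups with two-sided tests. The rotarod earns its place because an impaired group can have ordinary slip counts.

Matching times with more errors would mean that timing missed the damage. Shorter times with more errors or earlier rotarod falls would mean that it pointed the wrong way.

If exposed mice are quicker, I'll see whether excluding sliding trials erases the difference, which would implicate sliding. Separately, I'll deduct the stops. If that erases it, the controls stop more, for whatever reason.

I'll report no detectable motor deficit only if the footwork and rotarod results are also normal.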